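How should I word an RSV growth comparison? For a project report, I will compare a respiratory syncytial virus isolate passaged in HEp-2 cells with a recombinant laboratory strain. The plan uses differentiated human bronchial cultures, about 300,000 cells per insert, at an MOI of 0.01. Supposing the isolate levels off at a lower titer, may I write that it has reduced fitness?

That would be more than one MOI can support. With influenza in human nasal cultures, a passaged isolate can look weaker than a rescued virus at 0.01 and 0.1, although the two grow alike at 0.001. For RSV in bronchial cells, treat this as a possibility worth a few extra inserts.

Infect three inserts per virus with each of 300, 3,000 and 30,000 TCID50, giving MOIs of 0.001, 0.01 and 0.1. Base your comparison on the lowest, and overlay each virus's curves to look for flattening. If the isolate loses ground only with larger inocula, test it against a separately prepared stock of identical sequence, at 0.001 and the affected MOI, again in triplicate.

Given that pattern, you could safely write, "The deficit depended on dose and probably reflects the virus preparation." Drop "probably" only if the second stock escapes the deficit. "Defective interfering particles caused the deficit" goes too far without a defective-genome assay, even though they are the likeliest culprit. If you can run only 0.01, write "this stock gave lower titers at MOI 0.01" and leave fitness out.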